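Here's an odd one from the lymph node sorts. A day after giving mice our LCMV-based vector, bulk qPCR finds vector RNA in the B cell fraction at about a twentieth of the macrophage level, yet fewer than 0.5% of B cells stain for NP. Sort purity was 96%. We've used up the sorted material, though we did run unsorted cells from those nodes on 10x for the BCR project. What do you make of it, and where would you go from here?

My best bet is macrophage carryover. At 96% purity, contaminants could supply about a twenty-fifth of the macrophage signal, close to what you see, provided they were mostly macrophages. Check what that 4% was in your post-sort files.

The possibilities, in order, are:

1. Macrophages or their fragments came along with the B cells. Subcapsular sinus macrophages fragment during preparation and stick to lymphocytes. Next time, use EDTA, strict singlet gates and a CD169/CD11b/F4/80 dump channel.
2. B cells carry bound particles without being infected. A protease wash before extraction should reduce that signal.
3. A few B cells are infected. Even 0.5% could matter if they are RNA-rich, so sort NP-positive and NP-negative cells separately.

The 10x run is your quickest test, provided you have a gene expression library or leftover cDNA to make one. BCR runs normally use the 5′ kit, whose standard oligo-dT primer captures LCMV vector RNA despite its lack of poly(A). Add the vector's genes, including the transgene, to the reference, count both strands, remove doublets, and compare B cells with macrophages and empty droplets. Vector counts accompanied by Lyz2 or C1qa suggest carryover, whereas high counts in clean B cells with a single BCR suggest infection, though not necessarily productive infection.

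Capture works well in cultured cells but is less certain in vivo or with non-replicating vectors, so check that macrophages are clearly positive before trusting B cell zeros. If reads are sparse, try targeted enrichment from the cDNA, then fall back on RNAscope with B220 and CD169 staining in fresh nodes.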